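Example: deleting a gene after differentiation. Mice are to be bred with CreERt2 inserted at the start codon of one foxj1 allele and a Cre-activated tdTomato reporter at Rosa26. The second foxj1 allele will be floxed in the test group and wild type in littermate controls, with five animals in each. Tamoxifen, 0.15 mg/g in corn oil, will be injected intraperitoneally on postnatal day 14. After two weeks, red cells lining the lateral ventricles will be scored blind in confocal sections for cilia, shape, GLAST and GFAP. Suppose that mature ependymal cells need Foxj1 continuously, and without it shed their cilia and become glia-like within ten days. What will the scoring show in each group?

I'll start with the alleles. The CreERt2 insertion disrupts one foxj1 copy, so the test mice depend on the floxed copy, which tamoxifen removes. Controls keep one wild-type copy, and that is generally enough for ependymal ciliation. By day 14 most lateral wall ependymal cells are already multiciliated, so I am mainly testing maintenance. Both groups share the Cre, tamoxifen and reporter.

Could I lose sight of the cells that change? If they abandon their ependymal identity, the foxj1 promoter may switch off. However, tdTomato is driven from Rosa26 after a permanent recombination, so they will stay red.

Does red guarantee deletion? The reporter and floxed allele recombine separately, and Rosa26 reporters often recombine more easily, so some red test cells may retain Foxj1. With only one allele to remove and a substantial tamoxifen dose, I expect this to dilute the phenotype rather than hide it. Foxj1 staining would identify those cells.

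I also wonder whether two weeks is long enough. Recombination should occur mostly within the first two or three days, and adding up to ten days for the change still fits, although the latest cells may look intermediate.

So at day 28 I expect most red cells in the test mice to have lost their ciliary tufts, changed from a regular cuboidal or flattened form to an irregular, often process-bearing one, and gained stronger GLAST and GFAP staining. A minority that escaped deletion should look normal. Red cells in controls should remain an orderly multiciliated lining, with comparatively weak GLAST and little GFAP, though I would not expect either marker to be entirely absent. The scoring should show a clear difference between the groups, supporting a continuing need for Foxj1.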